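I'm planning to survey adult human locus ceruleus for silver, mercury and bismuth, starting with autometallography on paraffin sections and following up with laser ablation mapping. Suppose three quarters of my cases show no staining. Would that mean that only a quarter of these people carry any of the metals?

The usual approach is to map the stained cases and call the rest negative, but that undercounts carriers. Expect roughly half or more of your unstained cases to map one of these metals, most frequently silver. Your quarter would represent only people with stainable deposits, and some of them may map none of the three.

Where stain and map are both positive, treat the mapped elements as candidates, and do a silver-removal control before attributing grains to silver. To get your count, run both methods on adjacent sections from everyone, comparing the same side.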